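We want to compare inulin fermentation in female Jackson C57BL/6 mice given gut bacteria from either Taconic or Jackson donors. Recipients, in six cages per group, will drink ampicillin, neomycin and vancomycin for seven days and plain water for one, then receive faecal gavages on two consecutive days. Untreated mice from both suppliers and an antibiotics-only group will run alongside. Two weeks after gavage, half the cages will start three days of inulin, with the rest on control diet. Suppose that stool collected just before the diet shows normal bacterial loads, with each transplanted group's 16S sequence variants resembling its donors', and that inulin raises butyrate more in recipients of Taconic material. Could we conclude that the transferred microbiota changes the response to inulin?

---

Neomycin and vancomycin are poorly absorbed, so after only one day on plain water some could remain in the gut and kill part of the incoming community. The second gavage comes after further clearance, though, and you measure the outcome directly. Had carryover spoiled the transfer, you would expect low loads or communities unlike their donors. Normal loads and donor-like sequence variants just before the diet answer that concern.

The recipients' original bacteria could also grow back. That would be hard to see in mice given Jackson material, but it would still leave them with a Jackson community, which is the comparison you want. In the Taconic recipients, substantial regrowth would pull the profile away from the donors, contrary to what you describe. Both groups share the same host background, antibiotics and gavage, and the antibiotics-only mice show what recovery alone produces.

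Faeces also carry metabolites, phages and other organisms. Any butyrate in the gavage would be absorbed or consumed long before two weeks had passed, while living passengers are part of the transferred microbiota, so they fit within your claim. Measured butyrate is what remains after absorption, but a difference in that balance is still a changed response to inulin, and the control diet accounts for baseline differences between communities.

Finally, cage mates exchange bacteria, so your replication is three cages for each combination of donor and diet. Twelve cages leave eight degrees of freedom for asking whether the inulin effect differs by donor source. That could miss a modest difference, but it does not invalidate one that stands out against variation between cages, which is how I read your supposed result.

Yes, with those results you could conclude that the transferred microbiota changes the butyrate response to inulin in these recipients. I am fairly confident in that reading, because the communities were established before the diet began and the hosts were otherwise treated alike. Go ahead as planned.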